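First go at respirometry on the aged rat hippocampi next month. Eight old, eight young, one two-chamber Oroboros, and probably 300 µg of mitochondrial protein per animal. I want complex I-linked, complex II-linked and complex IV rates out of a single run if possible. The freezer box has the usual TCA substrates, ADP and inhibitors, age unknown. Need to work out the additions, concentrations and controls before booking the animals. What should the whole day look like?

All three rates fit into one run. I'd book eight days with one old and one young rat each, alternating the order and running each animal in duplicate at 100 µg per 2 mL chamber.

Replace the ADP, inhibitors, ascorbate and TMPD, make pyruvate fresh daily, and rehearse on a spare rat. Run zero oxygen and instrumental background calibrations beforehand.

Each morning, air-calibrate in MiR05 at 37°C while you isolate the first preparation, allowing about two hours including the protein assay. Load the chambers, then add the following final concentrations, waiting for each plateau:

1. Add 5 mM pyruvate, 10 mM glutamate and 0.5 mM malate for leak respiration. Keep the glutamate and leave out any α-ketoglutarate from the freezer box. In brain mitochondria it can lower the later succinate rate despite rotenone, probably through oxaloacetate inhibiting complex II, and could hide an age difference.
2. Add 2.5 mM ADP with magnesium for the complex I-linked rate.
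3. Add 10 µM cytochrome c. A rise above about 15% suggests outer membrane damage, but record it rather than automatically excluding, since age may contribute.
4. Add 10 mM succinate for the combined rate.
5. Titrate FCCP in 0.25 to 0.5 µM steps to maximum, or skip this if you want ADP-stimulated rates throughout.
6. Add 0.5 µM rotenone for the complex II-linked rate.
7. Add 2.5 µM antimycin A for the residual rate, which you subtract from the earlier ones.
8. Reoxygenate if below about 150 µM, then add 2 mM ascorbate followed by 0.5 mM TMPD.
9. Add 100 mM azide. The drop gives complex IV, corrected for TMPD autoxidation.

Allow 90 minutes per run and 45 for washing with water, 70% ethanol, absolute ethanol and water again, because rotenone carries over. Have a colleague isolate the second preparation during the first run so both are equally fresh, and expect an eight-hour day.

If your preparation contains synaptosomes, establish a digitonin dose in the rehearsal so substrates can reach their mitochondria. Freeze the leftovers for citrate synthase, and analyse the duplicates as one value per rat.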